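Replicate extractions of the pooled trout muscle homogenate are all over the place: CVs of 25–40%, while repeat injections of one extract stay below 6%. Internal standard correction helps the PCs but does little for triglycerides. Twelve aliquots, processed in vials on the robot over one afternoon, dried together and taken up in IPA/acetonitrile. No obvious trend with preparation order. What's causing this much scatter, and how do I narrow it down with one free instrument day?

The likeliest cause is uneven fat content between aliquots. Fat separates from thawed homogenate and sticks to tubes and tips, and an internal standard can't correct for how much was sampled. PCs sit in membranes and are more evenly spread. Next comes incomplete redissolution of triglycerides in IPA/acetonitrile, followed by poor mixing or variable phase transfer on the robot, which could also explain why correction helps the PCs.

Before using instrument time, look at the raw areas of your triglyceride standard. If they are steady while endogenous triglycerides scatter together, suspect sampling or incomplete release from the tissue. If they scatter too, suspect redissolution, transfer or suppression. If you have been correcting against a PC standard, add a labelled triglyceride before extraction, since that alone may fix much of it.

Prepare four sets of five beforehand. For the first, repeat your current method. For the second, rehomogenize the pool cold, mix between withdrawals and weigh each aliquot using wide-bore tips. For the other two, split one bulk extract into ten vials and dry them. Redissolve five as usual and five in a little 1:1 chloroform/methanol, followed by at least nine volumes of IPA and ten minutes of mixing. Inject in random order with a pooled QC every five runs, and add a fivefold dilution series to check for triglyceride saturation. About 30 injections should fit the day.

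If the second set tightens up, adopt that sampling and normalize to weight. If the split extract scatters only in your usual solvent, change the reconstitution and keep the tray near 15°C so triglycerides stay dissolved. If both split sets are tight but both tissue sets scatter, look to the robot, lengthening the mixing and keeping the needle well clear of the interface.

Aim for CVs below 15%. Should you still miss that, powder the tissue under liquid nitrogen, extract weighed 50 mg portions twice by hand, and let the robot handle the later steps.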